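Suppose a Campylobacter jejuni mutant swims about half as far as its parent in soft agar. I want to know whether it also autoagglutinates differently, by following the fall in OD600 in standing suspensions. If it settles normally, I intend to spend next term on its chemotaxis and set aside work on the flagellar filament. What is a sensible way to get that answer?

Best answer: Most people would put both strains in PBS and take one late reading. A difference would be informative, but a match would be poor grounds for planning your term.

Consider the cjridA knockout of NCTC 11168, which has partly impaired flagella. Grown on Mueller-Hinton (MH) agar, it consistently agglutinates less than wild type after 24 hours in MH broth containing 0.002% Tween-20. It seems to pass for normal in PBS or plain MH, and at about 48 hours even with detergent, although those observations are only informal. Your mutant may or may not behave the same way, so use that recipe as the default and test alternatives beside it.

1. Grow the mutant, its parent and an aflagellate control, such as a pseC mutant, on MH agar.
2. Divide each among PBS, plain MH and MH with 0.002% Tween-20. For each medium, prepare four glass tubes holding 5 mL at OD600 1.0.
3. Remove the top 1 mL from every tube and read its starting OD600.
4. Stand the tubes undisturbed in air at room temperature.
5. Read the top 1 mL at about 2, 6, 24 and 48 hours, using a separate tube each time. Early readings can catch a gap that closes once both strains clear.
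6. Express each fall in OD600 as a percentage of its starting value.

The parent should settle while the aflagellate strain stays cloudy, though good controls don't guarantee that a partial defect will show.

If PBS or plain MH separates mutant from parent, keep it and read when the gap is clearest. If only Tween-20 does, use it and confirm by complementation. If nothing does, examine the flagella by microscopy and check motility, including on MH agar, since the cjridA swimming defect disappears on Brucella and brain heart infusion agar. Keep the filament on your agenda until then.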